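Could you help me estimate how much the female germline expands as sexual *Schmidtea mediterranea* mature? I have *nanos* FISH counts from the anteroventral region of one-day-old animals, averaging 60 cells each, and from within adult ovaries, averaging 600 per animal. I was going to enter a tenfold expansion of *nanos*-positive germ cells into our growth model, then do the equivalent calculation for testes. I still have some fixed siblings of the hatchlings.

Your denominator comes from beside the hatchling brain, where only about two in five *nanos*-positive cells also express *piwi-1*. The others are probably somatic, so your starting population is inflated and your expansion understated.

1. Stain the siblings for *nanos* and *piwi-1* in separate channels, with DAPI. Avoid defining the baseline by *klf4l*, which would drop nearly half the female germ cells and exaggerate the expansion.
2. Confirm that *piwi-1* is clear in neoblasts at the same depth and in nearly all dorsolateral *nanos* cells.
3. Count nuclei enclosed by both signals in individual sections, and use the mean per animal as your denominator, with uncertainty calculated across animals.
4. Meanwhile, enter 60 × 0.4 = 24 as an estimate. That makes the expansion about 25-fold. The factor has little independent support, so replace it once you have scored the siblings.
5. Leave the adult figure unscaled, because most *nanos* cells inside ovaries are germ cells. Check that your outlines exclude yolk progenitors, which express all three markers.

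Your dorsolateral hatchling baseline for the testes needs no adjustment.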